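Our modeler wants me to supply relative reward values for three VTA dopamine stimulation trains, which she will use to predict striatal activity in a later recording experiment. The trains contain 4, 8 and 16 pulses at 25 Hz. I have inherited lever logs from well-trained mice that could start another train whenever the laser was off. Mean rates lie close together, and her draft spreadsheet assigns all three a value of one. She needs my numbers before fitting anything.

If I approve those values, her model may attribute reward-related activity to something else. Matching rates could simply mean that the mice cannot press any faster. I need to see which trains keep them working through a short interruption.

I will switch off cues and withhold stimulation for 1 s after each train finishes. Each train gets its own session, with ten minutes each at 0, 1, 3, 10 and 0 s. A rebound at the end would argue against tiredness. I will take square roots of presses in the second half of each block and test train length by wait within animals, then repeat without presses made during light.

I cannot assume 1 s suits our rig, given the mixed findings elsewhere. Mice may largely quit at 3 s, while rats can continue at 20 s. If everything stays high I will go longer, and if everything crashes, shorter. I will also try ratios of 5–10, though their support comes from rat frequency comparisons.

She will get a ranking with its schedule stated, since rates are not absolute values.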